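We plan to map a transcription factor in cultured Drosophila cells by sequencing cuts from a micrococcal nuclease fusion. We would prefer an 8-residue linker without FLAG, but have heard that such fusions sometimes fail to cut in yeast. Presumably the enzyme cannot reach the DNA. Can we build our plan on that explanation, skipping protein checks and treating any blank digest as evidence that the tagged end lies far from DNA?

A cleavage signal requires a fusion that is present, active and able to contact DNA, so a blank digest cannot tell you which requirement failed. Limited reach is possible, but so are instability and inactivity. Removing 3×FLAG also removes charged residues, changing composition along with length.

For budding yeast general regulatory factors, going from 33 residues to 8 either leaves the pattern essentially intact or, in hands-on experience, can eliminate cutting. In fly cells, take that as a reason to check linker and timing as follows.

1. If you need the short fusion, prepare it alongside the long version and free nuclear nuclease.
2. Run all three through a calcium time course in permeabilized cells. Start from the yeast conditions of 2 mM calcium at 30°C, include a 30-second point, and inspect the DNA on agarose.
3. Blot for the factor or the nuclease, since the short version has no FLAG. Rebuild any absent or degraded fusion. If the short one is intact but does not cut, use the long one. If it cuts well, it is usable.
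4. Call sites from an early sample, checking that its peaks reproduce and contain strong motifs. About 30 seconds works in yeast.
5. Multiply fragment ends per base by genome size divided by mapped fragments, and subtract the equally normalized control. Align strong motifs (p < 0.001) by strand, and average across 100 bp.
6. Read orientation from one-sided cuts. Symmetry does not establish unoriented binding. Tagging the other terminus may help, and is especially worth trying if that end sits nearer DNA.
7. Validate late, poor-motif peaks independently, because the control does not exclude nonspecific cutting near strong sites. Put random sites through the same motif search and alignment, then compare DNA shape and distance to strong sites.

Base the project on the 33-residue linker, keep the blot, and draw no structural conclusion from a blank digest.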